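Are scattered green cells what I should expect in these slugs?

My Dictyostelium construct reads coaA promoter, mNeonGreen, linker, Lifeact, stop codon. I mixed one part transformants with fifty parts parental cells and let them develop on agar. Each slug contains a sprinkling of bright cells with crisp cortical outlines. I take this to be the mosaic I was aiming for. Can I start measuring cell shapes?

Read the order of the fusion first: yours has Lifeact after mNeonGreen, so go ahead. Scattered cells can mislead when mNeonGreen comes last or stands alone, because with its C-terminus free it may go dark in most slug cells. In your construct that end is occupied, and your dilution explains the sprinkling.

Outline the bright cells and measure their shapes as planned. Since labs report differing outcomes with this fluorophore, include an unmixed slug in your next session as an ordinary check that labeling is widespread.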